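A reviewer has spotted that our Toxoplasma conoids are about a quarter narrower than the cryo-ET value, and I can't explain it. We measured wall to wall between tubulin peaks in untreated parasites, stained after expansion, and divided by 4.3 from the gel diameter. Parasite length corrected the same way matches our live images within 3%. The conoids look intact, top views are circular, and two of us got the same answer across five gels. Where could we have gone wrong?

My best bet is that you measured correctly and the conoid expanded less than the gel, about 3.2-fold rather than 4.3. Structures in one cell can expand by different amounts, above or below the gel factor, probably depending on their composition. Dense, tightly linked tubulin assemblies can resist denaturation while the surrounding cell expands fully. Parasite length therefore doesn't validate the conoid's expansion, and uniform underexpansion would leave it intact, circular and reproducible.

First, though, rule out a mismatch in definitions, which costs only an afternoon. The conoid tapers, and a quoted diameter may be the outer edge at the base, whereas yours is peak to peak, perhaps higher up. Measure a deposited tomogram at the same height between wall centres, and check that it wasn't flattened in thin ice, which would inflate its width. Blur and projection also pull opposing peaks inward, so use single central sections and compare with the tomogram blurred to your resolution. These effects could add up, although I'd be surprised if blur alone explained a quarter.

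The deciding experiment is a denaturation series. Split one gel and treat the pieces at 95 °C for 30, 90 and 180 minutes in fresh buffer (200 mM SDS, 200 mM NaCl, 50 mM Tris, pH 9), checking the temperature inside the tube. Correct each by its own expansion factor and measure about 20 conoids blind, recording height as well as width. If conoid width rises relative to parasite length, you have your cause and should use the condition where it plateaus.

A flat result doesn't exclude crosslinks that survive heating. If you prefix, try unfixed or cold methanol-fixed parasites, and reduce the formaldehyde during anchoring. Proteinase K digestion is a useful harsher test, read out with an NHS ester stain because tubulin epitopes may be lost.

If the gap persists, report it as probable local underexpansion, give absolute dimensions from cryo-ET, and use expansion for relative positions and comparisons. State the conoid's apparent factor (expanded width divided by the matching cryo-ET width) alongside the gel's 4.3, and don't apply it to other structures, even other tubulin ones. Avoid rescaling to the cryo-ET width and then citing the agreement as validation.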